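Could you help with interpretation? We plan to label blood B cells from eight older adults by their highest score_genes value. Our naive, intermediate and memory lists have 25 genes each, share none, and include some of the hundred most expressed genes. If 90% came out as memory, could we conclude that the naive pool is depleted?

Most people would ask whether shared markers blur the states, but your lists have none. My concern is that you compare scores built from ingredients of different magnitude. When magnitude leaks into a score, it passes for the property being measured. Slow-growing yeast, for example, gain little volume before committing to division, and so seem to lack a brake on division even when their timing is normal.

Here the leak is marker abundance. If memory markers sit above their controls on average while naive markers sit below theirs, naive cells can be called memory, imitating depletion.

So you could not conclude that. The top control bin in score_genes is too broad to match abundant markers, and the resulting list-specific offsets can hand related states a single label. Use Adjusted Neighborhood Scoring from the outset. Pool all eight donors, exclude markers among the 50 most expressed genes, and give every other marker the 100 consecutively ranked non-signature genes nearest its mean as controls. Each signature should then average near zero. Because these scores are relative to the cells included, confirm any depletion by flow cytometry.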